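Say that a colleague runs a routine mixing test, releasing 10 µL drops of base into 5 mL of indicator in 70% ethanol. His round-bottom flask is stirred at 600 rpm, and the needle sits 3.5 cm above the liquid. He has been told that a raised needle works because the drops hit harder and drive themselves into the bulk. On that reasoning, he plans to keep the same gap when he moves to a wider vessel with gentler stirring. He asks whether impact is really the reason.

Impact is a possible explanation, but it has not been demonstrated. Raising the needle might instead alter where the drop lands in the vortex, and that could carry over badly to a vessel of another shape.

His present arrangement is sensible whatever the cause. In such a flask, between 400 and 800 rpm, a 3.5 cm gap gives mixing around five to eight times as fast as delivery at the surface. That equals or exceeds the return on doubling the stirrer speed.

The weak step is assuming that the same fall will help everywhere. Even in his flask, the advantage is gone at 200 rpm, and a 1.75 cm gap at that speed makes mixing take almost twice as long.

In the wider vessel, he should clamp the needle and time four colour changes with it at the surface and four with it 3.5 cm above, at his intended speed. If the saving is larger than the variation between repeats, he can keep the gap. If not, he should repeat at twice the speed, and depend on the stirrer if the gap still earns nothing.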